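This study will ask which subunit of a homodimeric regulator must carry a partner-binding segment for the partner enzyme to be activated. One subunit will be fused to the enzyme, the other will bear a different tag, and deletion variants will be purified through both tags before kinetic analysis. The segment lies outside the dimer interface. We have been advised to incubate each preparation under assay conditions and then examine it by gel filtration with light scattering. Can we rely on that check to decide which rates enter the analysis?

Every construct will be incubated in assay buffer, at assay concentration and temperature, for one full assay period, and its gel-filtration peaks will be identified before any rate is interpreted. This detects breakup, provided that peaks are identified by mass or subunit ratio. It does not repair an unstable preparation or reveal which of its components is active.

Without the check, composition is known only at capture. In Myxococcus xanthus MglA–MglB, deleting the fused subunit's binding region yields a mixture containing free full-length dimers and assemblies near double the expected mass. Its almost normal GDP release makes an important helix look unnecessary, possibly through the free dimers acting on other complexes. Whether our regulator shares this instability remains to be seen, so a stable wild type will exempt none of its mutants.

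The work will proceed as follows.

1. We will prepare the fused wild type, both single deletions, the double deletion and unfused controls.

2. After Ni-NTA, we will elute a 5 ml StrepTrap column twice with 5 ml of 2.5 mM desthiobiotin and run both fractions on a gel. A late fraction richer in the unfused, Strep-tagged subunit than the wild type's will count as a warning.

3. We will examine stocks on Superdex 200 with multiangle light scattering, loading 110 μl at about 5 mg/ml.

4. We will gel-filter the incubated samples, using subunit ratios on a gel where scattering is too weak. Elution volume will not count as identification, because a free dimer can coelute with an intact complex, as MglB's does.

5. We will compare each mutant with the fused wild type in several assays. In MglA–MglB, hydrolysis, GDP association and GMPPNP exchange expose the defect that release misses.

Preparations that break up will have their rates reported as those of mixtures. Only constructs that retain the intended composition after incubation will enter the analysis of subunit roles.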